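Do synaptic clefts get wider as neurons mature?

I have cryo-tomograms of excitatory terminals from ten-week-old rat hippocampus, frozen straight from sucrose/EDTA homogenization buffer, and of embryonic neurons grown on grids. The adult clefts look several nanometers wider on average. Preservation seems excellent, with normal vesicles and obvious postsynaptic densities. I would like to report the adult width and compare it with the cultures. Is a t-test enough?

Before testing anything, find out what remains of the postsynaptic cell at each adult junction. If it is just an open membrane patch (a synaptosome), the cleft can be around 40 nm, against roughly 31 nm in intact synapses. If it is a sealed compartment (a synaptoneurosome), expect something near the intact width. Vesicles and densities can look normal either way, so isolation could be producing your apparent age effect.

Scroll through every postsynaptic membrane and score it as sealed, open or uncertain, with the widths hidden. Report those groups individually, then subtract the sealed mean from the open mean for each preparation. These terminals share their age, buffer and imaging conditions, so a recurring difference cannot come from using older animals.

Next, compare the sealed group with your cultures, using identical membrane landmarks. If they agree, you have no evidence of widening with maturity. If both isolated groups are wider, examine buffer, tissue source and measurement settings.

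The effect has little independent support and may depend on protocol, which makes your own paired comparison worth doing.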